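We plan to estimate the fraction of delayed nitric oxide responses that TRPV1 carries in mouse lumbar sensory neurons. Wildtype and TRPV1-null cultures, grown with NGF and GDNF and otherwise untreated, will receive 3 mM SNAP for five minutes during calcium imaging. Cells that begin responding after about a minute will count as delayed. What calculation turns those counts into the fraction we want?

A neuron is counted only if it has the responsible channel and that channel responds strongly enough to cross threshold. Ignoring background, the responding fraction is f = pq, where p is the share with the channel and q is their chance of crossing.

The obvious estimate is 1 − f(null)/f(wildtype). Yet f approaches zero whether deletion removes the responsible channel itself or leaves a different channel unable to respond. Delayed SNAP responses in these cultures run through TRPA1 and still nearly disappear with TRPV1 deletion, so this estimate approaches one. Mustard oil remains effective and gives no warning.

To separate the cases, let neurons grow with TRPV1 and inhibit it only for the assay, adding 1 µM BCTC three minutes before SNAP. Now calculate 1 − f(BCTC)/f(wildtype). With roughly a quarter responding normally and a sixth under BCTC, expect 1 − (1/6)/(1/4) = 1/3.

Because reports conflict across labs and agonists, measure both losses in your own cultures, and compare amplitudes too. When the knockout loss is the larger, reject it as an estimate of what TRPV1 carries.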